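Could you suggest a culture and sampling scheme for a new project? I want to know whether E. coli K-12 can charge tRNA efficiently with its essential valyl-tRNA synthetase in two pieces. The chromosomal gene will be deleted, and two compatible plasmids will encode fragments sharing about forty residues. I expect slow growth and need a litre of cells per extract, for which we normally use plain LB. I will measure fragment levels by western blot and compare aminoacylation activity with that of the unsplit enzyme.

Maintain selection for both plasmids from the first plate to the final litre, and blot every extract for intact synthetase. Plain LB looks adequate because the enzyme is essential, but a cell with a whole copy would survive without needing both pieces. In budding yeast living on overlapping Tim44 halves, full-length protein can reappear after one nonselective night. Whether your bacterial split behaves similarly needs checking.

Begin with several colonies verified by western blot. Divide each between otherwise identical media with and without the two selections, and sample after one night and a few passages. Run the samples beside the unsplit enzyme, using antibodies that recognise both fragments and the complete protein. If a full-length band consistently appears only without selection, the precaution is supported. If it appears in both, selection is insufficient, and you should rederive the strain before scaling up.

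Grow production cultures under both selections, harvest them at a consistent point in log phase and recheck after prolonged passage. Discard split extracts containing intact enzyme, and measure aminoacylation in the rest.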